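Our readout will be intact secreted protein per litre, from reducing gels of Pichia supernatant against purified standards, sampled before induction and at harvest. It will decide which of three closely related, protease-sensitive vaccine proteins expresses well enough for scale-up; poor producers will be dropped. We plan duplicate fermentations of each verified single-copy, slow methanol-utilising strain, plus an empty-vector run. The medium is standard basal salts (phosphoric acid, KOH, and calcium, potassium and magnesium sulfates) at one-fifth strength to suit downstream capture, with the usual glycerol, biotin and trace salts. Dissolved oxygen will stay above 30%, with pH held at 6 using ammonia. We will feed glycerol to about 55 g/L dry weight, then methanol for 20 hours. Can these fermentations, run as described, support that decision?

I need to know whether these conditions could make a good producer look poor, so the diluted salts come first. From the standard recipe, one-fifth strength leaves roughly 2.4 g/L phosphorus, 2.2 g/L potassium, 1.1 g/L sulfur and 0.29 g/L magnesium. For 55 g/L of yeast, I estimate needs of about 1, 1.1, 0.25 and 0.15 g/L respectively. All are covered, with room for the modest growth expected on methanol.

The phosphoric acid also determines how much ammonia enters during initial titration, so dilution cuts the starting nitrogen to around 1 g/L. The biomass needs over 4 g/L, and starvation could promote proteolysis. So I have to decide whether pH control alone is enough protection for three protease-sensitive proteins. It should deliver ammonia roughly in step with growth, but any other process affecting acidity also changes the dose, and I have little stored ammonium to cover the difference.

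On paper that could go either way, and I could not predict the outcome from stoichiometry. Experiments have found that cultures in salts this dilute sometimes lose their entire secreted product to a sudden burst of proteolysis, despite using ammonia as the base, and that an ammonium supplement remedies it. This rests on a narrow range of proteins and doesn't prove that starvation is responsible.

Still, the supplement is cheap, whereas dropping a good vaccine candidate is costly. With only a pre-induction sample and a harvest sample, I would read complete degradation as failure to express. Waiting for signs of it before adding nitrogen could easily be too late.

My answer is therefore no, not with this recipe. I would make up the medium with 5 g/L ammonium chloride for every strain, including the empty vector, and allow for the higher conductivity at capture. A few intermediate samples on the same reducing gels will show whether intact product keeps accumulating until harvest.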